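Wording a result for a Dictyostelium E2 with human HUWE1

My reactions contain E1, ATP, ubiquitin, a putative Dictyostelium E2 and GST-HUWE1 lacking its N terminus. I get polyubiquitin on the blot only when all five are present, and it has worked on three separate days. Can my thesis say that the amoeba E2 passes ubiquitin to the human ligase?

Best answer: First add a lane with a matched amount of dead E2, its active cysteine changed to alanine, checked for folding and failure to charge. This kind of HUWE1 construct can make polyubiquitin with a chemically inactive E2 variant despite a spotless minus-E2 lane. Support for that is limited, but your repeats cannot exclude it.

Then demonstrate a thioester without ligase, as an E2-ubiquitin band visible before reduction and gone afterwards. Claim transfer once you have that and a cysteine-dependent smear. Meanwhile, write: "Conjugate formation required the E2 preparation, whose catalytic role is untested."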